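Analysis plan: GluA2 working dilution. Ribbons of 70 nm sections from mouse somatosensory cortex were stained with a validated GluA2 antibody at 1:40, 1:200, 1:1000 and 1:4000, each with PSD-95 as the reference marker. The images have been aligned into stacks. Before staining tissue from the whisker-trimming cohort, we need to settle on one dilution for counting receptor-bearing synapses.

After normalizing each image and filtering puncta by size, we will calculate synapse density (GluA2-positive synapses divided by volume) and synaptic fraction (those synapses divided by GluA2 puncta). We will adopt a dilution that preserves density, accepting losses only for a substantial gain in fraction. Seeking the peak fraction would mislead us because synaptic and nonsynaptic puncta disappear together. Over this hundredfold range, fraction should stay roughly flat while density may fall two- to eightfold. Evidence for this flatness is limited, so we will plot both. Fraction will mainly serve to compare different GluA2 antibodies.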